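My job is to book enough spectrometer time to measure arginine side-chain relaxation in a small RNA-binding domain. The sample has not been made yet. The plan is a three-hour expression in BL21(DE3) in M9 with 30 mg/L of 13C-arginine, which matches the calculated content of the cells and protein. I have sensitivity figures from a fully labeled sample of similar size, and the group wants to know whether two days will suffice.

I cannot borrow those sensitivity figures at this dose. Despite feedback inhibition, ordinary E. coli labels poorly up to about 40 mg/L, then climbs sigmoidally past 85% at 80–120 mg/L. A mass budget misses that threshold. Since acquisition time scales with the inverse square of enrichment, having a third of the assumed label would turn two days into eighteen.

I will request 100 mg/L, in a smaller culture if necessary. Other groups have had mixed results, so I will check enrichment against an unlabeled reference by HSQC before confirming the booking.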